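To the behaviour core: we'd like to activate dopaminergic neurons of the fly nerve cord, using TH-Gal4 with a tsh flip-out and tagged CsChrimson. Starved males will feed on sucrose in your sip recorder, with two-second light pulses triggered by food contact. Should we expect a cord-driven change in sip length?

Most people would worry that activation will stop flies walking to the food, but your light comes on only once they arrive.

My concern is that a single marker vouches for where the cells are. Markers are often shared, and the target then takes credit for whatever the other carriers do. Chromatin researchers meet this with MPP8, a stand-in for the HUSH silencing complex that also binds the genome without it. Your "cord" effect could likewise include a brain contribution.

I can't predict the direction for your driver. With serotonergic Trh-Gal4, this flip-out can keep a few lateral subesophageal and posterior lateral protocerebral brain neurons, the former positioned like sugar-responsive cells. Its longer sips in starved flies must be ascribed to those groups plus the cord. Yours may keep different cells or none, so please image the tag in several brains, co-stained for tyrosine hydroxylase. Include every labelled group in your claim until they are tested separately.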